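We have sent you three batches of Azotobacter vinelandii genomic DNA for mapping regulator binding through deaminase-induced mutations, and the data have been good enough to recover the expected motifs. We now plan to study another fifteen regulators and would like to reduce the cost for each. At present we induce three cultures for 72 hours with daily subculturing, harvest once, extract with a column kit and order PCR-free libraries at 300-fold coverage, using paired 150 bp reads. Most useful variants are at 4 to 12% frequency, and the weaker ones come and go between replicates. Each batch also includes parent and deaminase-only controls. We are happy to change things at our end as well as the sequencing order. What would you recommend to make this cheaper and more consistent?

First test a shorter induction, as 72 hours may be past your peak. Editing can peak early and then fall despite continued induction, probably because edited cells are outgrown. Timing in Azotobacter needs measuring, so follow a few strong and weak targets of one known regulator by amplicons at 12, 24, 48 and 72 hours, at two inducer levels. Start fairly dense, dilute sparingly and adopt the best time. Higher frequencies would give steadier calls from less sequencing.

I'd keep three cultures per regulator, but pool their DNA equally into one library at about 500-fold coverage, or less if frequencies rise. Then check candidates in the separate replicates by multiplexed amplicon sequencing at 3,000 to 5,000-fold. That cuts 45 genomic libraries to 15 and nearly halves the genomic sequencing. Price the primers first, though: with many sites per regulator, separate libraries may remain cheaper.

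Your weaker variants probably come and go through sampling. At 300-fold, a 4% variant averages twelve reads and easily ranges from six to nineteen. Call sites from combined data, then count supporting reads per replicate and score whole promoters. Test this by merging and downsampling your existing data to see whether the motifs survive.

Run the regulators in one or two large batches, keeping replicated deaminase-only controls in each and sequencing the parent only when the stock changes. Keep the columns and paired 150 bp reads. Libraries with four to six high-fidelity PCR cycles should be fine if cheaper, but check GC-rich coverage on one first.

If yours is a cytosine deaminase and uracil repair is intact, try a uracil glycosylase inhibitor to strengthen the signal. Adopt this or a new inducer level only if targets gain relative to the deaminase-only control.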